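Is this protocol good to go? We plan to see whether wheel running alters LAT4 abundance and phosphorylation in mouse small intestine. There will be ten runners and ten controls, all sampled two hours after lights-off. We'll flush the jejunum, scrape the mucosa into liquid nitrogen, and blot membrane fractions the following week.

Best answer: People will ask about circadian variation, but your fixed sampling time covers that.

I'd look at the step that mashes your target together with its surroundings. Reactive mixtures keep changing whenever they get the chance, and freezing is no guarantee. Even the purified enzyme substrate C99 gives erratic assays after frozen storage, probably through aggregation. Your risk is cleavage: scraping probably blends torn cells with mucus and digestive proteases, which can act during collection and thawing. You could lose the full-length band in all twenty mice.

Fast as it is, scraping can make LAT4 unblottable. Isolating villi takes longer, but the protein is usable and phosphorylation changes still show. Open the gut, wipe off mucus, and shake pieces through three 20 mL washes of calcium- and magnesium-free PBS. Give them 30 minutes rotating in 2 mM EDTA, invert in fresh PBS, and pellet the villi for lysis. Stay at 0–4°C, add protease and phosphatase inhibitors, and try a spare mouse first.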